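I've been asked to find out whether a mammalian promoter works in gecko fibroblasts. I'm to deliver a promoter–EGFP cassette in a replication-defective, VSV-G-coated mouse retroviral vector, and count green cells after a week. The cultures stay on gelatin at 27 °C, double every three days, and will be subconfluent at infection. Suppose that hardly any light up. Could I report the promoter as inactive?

This vector needs dividing cells, but mine will be cycling with room to spare.

What bothers me is that the readout depends on an earlier step, performed by machinery far below its native temperature. If that step falters, everything downstream looks broken. A mouse-derived vector at 27 °C may seldom deliver its cassette, and I would condemn a promoter that most cells never received. Delivery is poor in cool loggerhead fibroblasts, probably because the vector's enzymes need warmth. For geckos that is only a suspicion.

Before reporting anything, I should pick an infection temperature independently of the culture temperature. Loggerhead cells transduce better with 12–20 hours at 37 °C, and tolerate it, but mine might not. I'll pilot a standard EGFP vector for sixteen hours at 27, 30 and 37 °C, using one batch and dose, replicates, and vector-free wells with and without polybrene. After recovery at 27 °C, whichever condition gives the most green, dividing cells is the one I'll use to test the promoter.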